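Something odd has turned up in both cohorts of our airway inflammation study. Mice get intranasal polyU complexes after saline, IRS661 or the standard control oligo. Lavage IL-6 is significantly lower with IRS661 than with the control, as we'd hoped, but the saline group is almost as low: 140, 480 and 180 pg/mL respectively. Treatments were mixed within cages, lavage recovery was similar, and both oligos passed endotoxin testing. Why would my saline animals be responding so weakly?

Your saline animals are probably responding normally, and it's the control oligo that is raising IL-6. Saline plus polyU is your baseline, so taking saline as 180, control as 480 and IRS661 as 140 pg/mL, the control nearly triples the response while IRS661 changes it little. That holds even if I've swapped the two low groups, so these data don't yet show inhibition.

The standard 15-mer control can induce IL-6 by itself in mouse pDCs and increase their IL-6 response to polyU, and either could be happening in your airways. The mechanism is unknown, and neither endotoxin testing nor checking for CpG motifs would catch it.

To separate these, give saline, control and IRS661, each followed by either polyU complexes or carrier alone, keeping your current doses and timing. High IL-6 with the control and no polyU means direct stimulation, whereas a rise only with polyU means enhancement. You can screen this overnight on pDCs or splenocytes first, including two equimolar IRS661 scrambles of matching length and backbone, without its 5′ TGC motif, CpGs or G runs. Take forward one that tracks saline for IL-6 and IFN-α, with and without polyU, and confirm that in mice, since scrambles aren't automatically inert.

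The carrier-only mice will also show whether polyU gives you enough response to inhibit. If it barely exceeds background, pilot the dose and sampling time before another full cohort. Meanwhile, report all three groups, compare IRS661 directly with saline, and test leftover lavage for IFN-α or CXCL10.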